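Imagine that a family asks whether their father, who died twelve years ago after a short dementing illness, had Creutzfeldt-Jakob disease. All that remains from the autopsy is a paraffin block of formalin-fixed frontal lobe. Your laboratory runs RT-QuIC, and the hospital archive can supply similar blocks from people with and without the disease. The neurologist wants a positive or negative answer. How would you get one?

Cut cleanly, then judge at one validated dilution. Use a new blade to face every block and another to sample it. Pick the dilution that best divides known positives from dozens of matched negatives, starting at 10⁻⁴ tissue, meaning one part 10% homogenate in a thousand.

Why not load more? Dewaxed brain will amplify at 10⁻² or 10⁻³, but, depending on the laboratory, so may your negatives. Before settling the dilution, recut any that react, and treat doubtful patients' blocks likewise. A chance signal may fade when repeated, but prions from the microtome can keep coming back.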